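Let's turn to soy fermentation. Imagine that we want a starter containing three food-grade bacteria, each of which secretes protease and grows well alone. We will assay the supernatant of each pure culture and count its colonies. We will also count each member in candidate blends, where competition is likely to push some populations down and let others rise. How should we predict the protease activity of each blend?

Most of you would divide each pure culture's activity by its count, then multiply by the count in the blend. Notice what you have assumed: twice the cells means twice the enzyme.

For amylase in Bacillus and Paenibacillus, that assumption fails. Activity mostly flattens as counts rise, perhaps because the products of starch digestion repress the enzyme's expression. Weighting by counts gives several times the error you get by just adding the pure-culture rates.

Does our protease behave that way? We have to find out before we multiply. Grow the main producer alone, in triplicate, to three densities: its usual one, the one it reaches in the blend, and one in between. Hold substrate and harvest time fixed, and calculate activity per cell.

If that figure is roughly steady, you can scale that strain by its count. If it drifts, add the pure-culture rates without weighting and compare the total with a few real blends. So for our starter, the first job is nine cultures of the strongest protease producer.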